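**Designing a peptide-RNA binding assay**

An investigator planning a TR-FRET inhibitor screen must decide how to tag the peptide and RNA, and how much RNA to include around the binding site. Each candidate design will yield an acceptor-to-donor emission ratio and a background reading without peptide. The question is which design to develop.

A high ratio shows proximity, which need not involve the binding site. For Tat peptide and TAR, biotin-streptavidin detection on either partner, or full-length RNA, gives strong signal without the binding bulge. FLAG-peptide, europium anti-FLAG and a 31-nucleotide Cy5 hairpin give less signal, but inhibitors suppress it.

Other pairs may differ, so test each design before improving its brightness. Identically labeled binding-site mutants of either partner should give much less signal. Excess unlabeled wild type should compete, and unlabeled mutants should not. Develop a design that passes, and rebuild any that fails.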